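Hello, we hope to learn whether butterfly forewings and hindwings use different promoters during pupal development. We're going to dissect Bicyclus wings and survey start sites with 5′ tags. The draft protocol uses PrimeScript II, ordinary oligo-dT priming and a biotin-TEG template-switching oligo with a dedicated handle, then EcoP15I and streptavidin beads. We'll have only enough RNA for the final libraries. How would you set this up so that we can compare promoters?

Before dissecting, reorder your oligo-dT primer with 5′ biotin-TEG, so that both oligos carry it. Labelling just the switching oligo is enough for capture, but expect an ordinary primer to add byproducts containing its own sequence, which are useless for comparing promoters. The modification suppresses these, although practical experience hasn't put a number on the gain. Use it in reverse transcription and the first PCR. The beads can then also retain poly(A) ends, so amplify from your dedicated handle and the ligated adaptor. Map those tags and compare cluster counts between wings.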